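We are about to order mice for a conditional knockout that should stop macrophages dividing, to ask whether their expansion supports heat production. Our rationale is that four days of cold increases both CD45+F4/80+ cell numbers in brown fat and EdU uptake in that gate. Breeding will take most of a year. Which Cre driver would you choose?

Your only macrophage marker is F4/80, which also labels the monocyte-derived dendritic cells that expand in cold brown fat. Limited transcript evidence places cycling mainly in dendritic cells, so you could spend a year targeting macrophages that barely divide.

Before choosing a driver, pulse warm and cold mice with EdU for two hours on day four. Remove eosinophils and monocytes, gate CD64+MerTK+ macrophages, and identify CD11c+MHCII+ dendritic cells among the rest. Compare counts and labelling separately. Order the mice only if cold raises labelling in the macrophages themselves.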